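Read hastily, a good sequencing result from a culture-adapted bird virus says that the cleanup works and many samples can share a run. But field isolates, treated identically, give mostly host reads. The adapted strain possibly just grows to higher titer, and runs planned around it leave the real samples short of data.

When a convenient stand-in is richer in what determines the outcome, it promises too much for everything else.

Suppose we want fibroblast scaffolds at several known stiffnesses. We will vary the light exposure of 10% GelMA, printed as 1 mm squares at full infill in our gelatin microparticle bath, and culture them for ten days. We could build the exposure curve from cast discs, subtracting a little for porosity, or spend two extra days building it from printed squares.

The quicker curve is drawn from one population and applied to another, so it will credit the second with the properties of the first. Cast discs are our adapted strain, and printed squares our field isolates. The squares probably incorporate particles that melt out, whatever the infill setting. We would then attribute the cells' behaviour to stiffnesses that they never met.

GelMA printed in this bath can have a storage modulus over 16-fold below the cast value, with about twice the swelling. Dilution and porosity allowances predict only about threefold, so spend the two days.

1. Print three independent batches at each exposure, recording extrusion pressure, and cast the same ink alongside.
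2. Remove the bath and take 8 mm punches.
3. Measure between sandpaper-faced plates at 37 °C, 1% strain and 0.1 rad/s.
4. Choose exposures from the printed curve, and remeasure during culture.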